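It is easy to assume that if nearly all Bacillus spores retain a plasmid's resistance marker, nearly all will show the fluorescent surface protein it encodes. In fact many can be dark, possibly through uneven plasmid numbers. Fluorescence additionally needs expression, maturation and attachment. In general, counting those that meet the first requirement overestimates how many meet them all.

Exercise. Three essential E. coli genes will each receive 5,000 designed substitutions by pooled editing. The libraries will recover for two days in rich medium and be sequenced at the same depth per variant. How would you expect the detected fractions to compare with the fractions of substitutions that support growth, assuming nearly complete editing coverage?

Solution. The measurement stops at the first requirement, possession of the DNA, and so includes candidates that will fail later. The edit corresponds to the marker, and lasting growth to fluorescence. Unlike dark spores, however, these failures remove themselves from the count if given time.

Expect the detected fractions to be too high, and unequally so, because defective variants survive recovery and are cleared at rates peculiar to each gene. The plan doesn't tell us which gene will lag, and no general correction factor is known.

To obtain comparable values, passage every library for about 15 more generations, carrying roughly 1,000 edited cells per variant. Plot the fraction of edits below ten reads at generations 5, 10 and 15. Score tolerance at a common point where all three curves have levelled off, growing longer if one still rises.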